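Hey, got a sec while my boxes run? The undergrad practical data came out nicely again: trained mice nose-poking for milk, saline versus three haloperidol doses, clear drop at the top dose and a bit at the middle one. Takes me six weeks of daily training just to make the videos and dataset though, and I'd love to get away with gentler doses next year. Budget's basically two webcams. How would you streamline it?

I'd stop remaking the dataset every year. You already have good videos and a clear dose response, so give students blinded clips to score and only run new mice when you want to teach something different.

For gentler doses without any training, mount the webcams over two plain tubs and track 20 minutes of exploration with ezTrack, which is free. Spontaneous movement can fall at doses that spare well-practised responding, so pilot your low and middle doses against saline to see if it does in your mice. You'd lose the motivation angle, though, and activity can be noisy.

To keep that angle, make one new set with a more demanding schedule, since haloperidol affects effortful responding at lower doses. Try FR10 or progressive ratio with saline and roughly 0.025, 0.05 and 0.1 mg/kg IP, 30 to 45 minutes beforehand, adjusting so your current middle dose becomes the top one. Eight to ten mice can each get every dose in counterbalanced order, three or four days apart.

To shorten training, offer milk in the home cage first, run a couple of long FR1 sessions in the dark phase, and advance each mouse once it earns about 30 rewards on two consecutive days. Five days a week is usually enough, and three weeks is a reasonable target.

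While this lot are still trained, and if your protocol allows, pilot the harder schedule and film them drinking free milk too. Students can then ask whether the mice can't work or won't.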